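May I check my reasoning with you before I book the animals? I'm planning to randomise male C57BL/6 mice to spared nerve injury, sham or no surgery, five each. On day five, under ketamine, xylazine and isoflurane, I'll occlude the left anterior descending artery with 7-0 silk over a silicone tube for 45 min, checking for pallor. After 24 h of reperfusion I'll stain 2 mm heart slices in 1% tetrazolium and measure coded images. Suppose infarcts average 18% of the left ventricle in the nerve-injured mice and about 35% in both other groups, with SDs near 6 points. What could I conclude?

Tetrazolium turns red where dehydrogenases and their cofactors remain, so your pale area reports dead muscle. After 24 hours of reperfusion, washout should be ample, and nerve injury five days earlier is unlikely to make dead tissue stain. However, muscle that was never ischaemic looks just as red as muscle that was rescued, and pallor confirms occlusion without measuring its extent.

Could your ties therefore produce this result without any protection? They would have to put roughly half as much muscle at risk in the nerve-injured mice alone. Ligature position and coronary branching certainly vary, but randomisation spreads that variation across groups, and it is already included in your six-point SD. Your 17-point difference is about four and a half standard errors, with the two control groups agreeing. Without protection, you would expect all three near 35%. A systematic difference in tying is conceivable because the injured paw can reveal the group, but consistently halving the territory while using the same landmark is unlikely. Covering the hindlimbs and interleaving the groups would guard against it.

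You could conclude that prior spared nerve injury roughly halves infarct size at 24 hours in these male mice, beyond any effect of sham surgery, with cardioprotection the likeliest explanation. I would book the animals. Re-tying the suture and perfusing Evans blue at harvest would usefully let you report infarct per area at risk, though I would expect the difference to hold. You could not yet attribute it to pain itself or to a particular neural pathway.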